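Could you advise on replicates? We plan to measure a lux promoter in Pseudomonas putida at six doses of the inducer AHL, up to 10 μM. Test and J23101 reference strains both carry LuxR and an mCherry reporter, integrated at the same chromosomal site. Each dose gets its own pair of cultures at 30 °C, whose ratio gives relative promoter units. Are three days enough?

Plasmid copy variation is the usual concern, but integration removes it. I'd look instead at your dosing of the standard. A ratio corrects only for changes that its two halves share, and any systematic shift peculiar to the denominator survives replication. In lipid mass spectrometry, even a molecule's isotope-labelled twin can drift relative to it, for unknown reasons.

Your twin is J23101. If induction lowers it, three days will simply agree on an exaggerated response.

In E. coli, LuxR plus AHL can repress J23101. That is only a suspicion in P. putida, so first measure J23101 with and without LuxR, each with and without 10 μM AHL, looking for a drop that needs both. Three days is then a reasonable start. Each day, divide every dose by one LuxR-bearing reference given solvent alone, and keep the dosed reference purely as a diagnostic.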